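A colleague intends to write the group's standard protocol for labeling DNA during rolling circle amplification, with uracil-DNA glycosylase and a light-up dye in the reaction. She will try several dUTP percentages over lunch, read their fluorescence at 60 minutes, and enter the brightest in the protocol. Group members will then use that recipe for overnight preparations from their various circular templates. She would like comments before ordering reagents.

The lunchtime result could write a dimmer overnight recipe into everyone's protocol. It would do so for M13mp18 in solution at 37 °C with 20 U/mL glycosylase, 50 µM CCVJ-1 and a 1 mM dUTP/dTTP pool. In that system, the advantage of high dUTP lasts around 100 minutes, and extended reactions favor less than 2%. How far this extends to other templates or reagents is unsettled, so each setup needs its own comparison.

She should keep the combined nucleotide concentration constant, prepare 0, 1, 10 and 100% dUTP, and leave the reader collecting until morning. Successful labeling will show as a clear separation from the 0% trace. She should also multiply the pool concentration by each fraction and compare it with the dye supply. At 1 mM, anything beyond 5% could outstrip 50 µM dye.

Where the 60-minute and morning rankings agree, her early choice can stand. Wherever they differ, she should specify the morning winner and retire the lunchtime test for that reaction.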